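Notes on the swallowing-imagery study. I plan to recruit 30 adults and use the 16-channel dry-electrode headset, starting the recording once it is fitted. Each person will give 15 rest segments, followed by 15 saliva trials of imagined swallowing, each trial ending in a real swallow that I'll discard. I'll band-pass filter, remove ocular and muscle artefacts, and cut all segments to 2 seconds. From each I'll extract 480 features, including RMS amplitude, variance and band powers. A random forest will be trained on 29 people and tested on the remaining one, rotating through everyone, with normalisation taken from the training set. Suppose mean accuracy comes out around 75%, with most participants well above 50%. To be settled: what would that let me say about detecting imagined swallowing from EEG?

I notice that rest always comes first, starting just after fitting. Dry electrodes settle as sweat accumulates beneath them, with impedance often falling severalfold over roughly 5 to 20 minutes. Fifteen rest segments might take one to three minutes, and imagery the next five, so I would be sampling different parts of that settling curve.

Is that enough to matter? Imagery probably changes power by roughly 10 to 20% in certain bands and channels, while settling can change noise power as much or more across the headset. RMS, variance and band powers all register this. Reaching 75% needs only about 1.35 standard deviations of combined separation. Filtering leaves in-band contact noise, and neither training-set normalisation nor holding out participants removes a trend that everyone shares. Also, only imagery trials precede a real swallow, so motor preparation could separate the classes too.

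I could say only that the classifier distinguishes the early block from the later one, and drift could plausibly explain all of it. I would let the electrodes stabilise, then randomly interleave rest and imagery, with matched cues and a delayed swallow after both. Classifying early versus late rest would gauge the drift.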